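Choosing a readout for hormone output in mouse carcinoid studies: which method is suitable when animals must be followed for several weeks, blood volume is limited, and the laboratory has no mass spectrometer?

I'd use urinary 5-HIAA measured by competitive ELISA and normalized to creatinine, provided it rises in your model. It needs only a plate reader and costs no blood.

In mice with serotonin-producing liver tumors, 5-HIAA can stay near control levels while urinary serotonin rises. This may not hold in every model, so first measure both in 24-hour urine from a few tumor-bearing and control mice. If log(serotonin/creatinine) separates them better, follow that instead.

For 5-HIAA, collect about 50 to 100 µL of urine on clean plastic film at baseline and weekly, always at the same time of day. Protect it from light, acidify if the kit requires it, and freeze aliquots at -80°C. Keep the diet constant, check dilution linearity, and run each mouse's series on one plate.

There are two good alternatives:

- HPLC with electrochemical detection measures both analytes and is more specific and economical for large studies, if you have access.
- Whole blood serotonin makes a useful terminal confirmation, although platelet stores can saturate.

Pooling urine from two or three consecutive days smooths much of the variation between spot samples.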